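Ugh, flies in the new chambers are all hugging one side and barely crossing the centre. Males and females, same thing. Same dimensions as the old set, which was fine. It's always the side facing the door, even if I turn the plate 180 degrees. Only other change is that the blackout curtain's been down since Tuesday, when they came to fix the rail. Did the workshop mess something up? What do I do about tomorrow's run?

It's almost certainly the missing curtain, and the workshop is probably in the clear. A fault in the chambers would turn with the plate, whereas your bias stays with the door. Most likely the flies are walking towards light from the doorway or corridor. The runner-up is a draught or temperature gradient, which the curtain would also have blocked.

Rehang it today if you can. Otherwise, tape up blackout cloth or put a cardboard box over the rig, with a matt lining and a baffled vent so the backlight doesn't heat it. Keep your usual lighting inside, and check that it's even. Sitting by the rig for a few minutes with its lights and the room lights off will show you any leaks.

Then record spare flies for 10 to 15 minutes each with the cover on, off and on again, with an old chamber alongside if it fits. If the bias comes and goes with the cover, you're done. Some wall following is normal, so look for flies spread evenly around the edge. If they still favour the door, measure the temperature on both sides of the plate, since even a degree can matter, then block any airflow and check that the stage wasn't knocked out of level during the repair. Only go back to the workshop if the new chambers alone misbehave under the cover, and wash and air them first in case of machining residue.

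Go ahead tomorrow if the test looks normal, setting up the cover early enough for the temperature to settle and taking a fresh background image. If it doesn't, move the rig to a dark room or incubator, or postpone, because crowding on one side inflates encounters and distorts spacing. Flag everything recorded since Tuesday and plan to repeat any runs showing the bias. It's also worth taping a sign to the door, so nobody lets the light in halfway through.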